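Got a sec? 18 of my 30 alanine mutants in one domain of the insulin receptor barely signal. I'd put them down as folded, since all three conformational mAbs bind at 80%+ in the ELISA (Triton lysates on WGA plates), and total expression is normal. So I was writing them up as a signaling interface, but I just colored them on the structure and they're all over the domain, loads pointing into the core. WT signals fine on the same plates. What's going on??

Most likely many of those 18 are misfolded and stuck in the ER, and your ELISA is missing them. Binding after detergent lysis and lectin capture doesn't establish that a mutant folds well in the membrane. WGA prefers glycans processed in the Golgi, so it probably enriches receptor that has already passed quality control. A small folded fraction can then look like WT, especially if the wells saturate or you normalize to captured receptor. Total expression counts the retained material too, and scattered, buried positions fit a folding defect much better than an interface.

The quickest check is a reducing blot of whole lysate, without WGA, using a beta subunit antibody. Retained mutants will show mostly proreceptor at about 190 kDa and little mature beta at 95 kDa. Include WT, a few mutants that signal, and mock cells, since endogenous receptor could also be propping up the ELISA. Confirm with Endo H, which shifts the ER form fully. Then run all 30 by flow with your three mAbs titrated on WT, using intact cells for surface levels and fixed, permeabilized cells to include retained receptor. In permeabilized cells, all three falling below half of WT despite normal expression suggests misfolding.

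If surface levels are low, titrate WT DNA down to match and compare insulin-stimulated autophosphorylation per surface receptor. Growing the cells at 30°C for a day may rescue the milder mutants. For the ELISA, switch to capture through a tag or linear epitope and run lysate dilutions to stay in the linear range.

Any that reach the surface normally could still be locally misfolded, which your mAbs would miss if they bind other domains. Try one that maps to this domain, along with insulin binding and a dose response from about 0.1 to 100 nM. A right shift suggests weaker binding, while normal binding with a low maximum suggests a coupling defect. If this is the kinase domain, ectodomain mAbs say little about its fold, so check the stability of the isolated domain.

I'd hold the interface claim for now. Recolor the structure with only the exposed positions that mature, stain and reach the surface normally but still fail to signal. If those cluster, you may still have your interface.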